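# An inactive binding mutant does not show which partner is required

A mutant made to lose one binding partner can abolish a response that survives depletion of that partner. This happens with the transcriptional coactivator YAP in MCF-10A human mammary epithelial cells. Overexpressed YAP induces IL6 and mammospheres, a readout of stem-like growth. YAP S94A, the standard mutant that cannot bind TEAD transcription factors, induces neither. Yet depleting TEAD in cells overexpressing wild-type YAP increases both, even as canonical TEAD targets fall. The usual inference, that whatever S94A abolishes must require TEAD, is therefore unsafe.

S94A is not specific to TEAD. It also weakens YAP's association with serum response factor (SRF), and depleting SRF reduces YAP-induced IL6 and YAP occupancy at the IL6 promoter. Lost recruitment by SRF is the likely reason the mutant fails, although it remains possible that YAP acts through the TEAD left after knockdown. Either way, the mutant alone cannot identify the partner. Confirming that it reaches the nucleus and no longer induces TEAD targets does not show that its other interactions are intact.

Depleting TEAD while keeping YAP wild-type is a workable way to test the requirement. In MCF-10A cells, shRNA targeting TEAD1, TEAD3 and TEAD4 together works. Depletion has its own complication, since it also reduces whatever TEAD does without YAP. A TEAD mutant that cannot bind YAP still suppresses IL6, so a rise in IL6 after knockdown need not reflect the YAP–TEAD complex.

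To test a response that S94A abolishes, compare TEAD shRNA with control shRNA in cells overexpressing wild-type YAP, confirming that the TEAD targets CYR61 and ANKRD1 fall. Include both shRNAs in cells without added YAP to look for baseline shifts. If YAP still induces the response after knockdown, do not call it TEAD-dependent on the strength of S94A.

Whether this mismatch extends to other tissues, endogenous YAP levels or other proteins' binding mutants isn't established. Knockdown does not always cause a rise: in Ras-transformed MCF-10A cells, it has little effect on sphere formation. For the canonical target CTGF, mutant and knockdown agree, so the usual reading that TEAD is needed holds, although CTGF also depends on SRF. That agreement does not validate the mutant for another readout.

By default, read an S94A failure as showing only that the mutated region of YAP is needed. Deplete TEAD before calling a new phenotype TEAD-dependent.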